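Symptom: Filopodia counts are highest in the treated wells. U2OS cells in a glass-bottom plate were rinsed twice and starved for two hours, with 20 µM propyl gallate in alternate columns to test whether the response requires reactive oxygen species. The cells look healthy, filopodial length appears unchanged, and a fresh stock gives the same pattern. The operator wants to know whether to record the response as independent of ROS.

Add 60 µg/mL catalase to starved wells, both with and without propyl gallate, keeping ethanol constant. Catalase removes extracellular H₂O₂, whereas propyl gallate probably makes more of it from superoxide and therefore cannot rule out ROS. Also expose fed wells to 0.2 mM H₂O₂ for two hours.

Record H₂O₂ mediation as supported if catalase curbs the starvation response and peroxide imitates it. Loss of the extra filopodia with catalase adds confidence. The enhancement is documented only narrowly, so establish its size against your own vehicle wells.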